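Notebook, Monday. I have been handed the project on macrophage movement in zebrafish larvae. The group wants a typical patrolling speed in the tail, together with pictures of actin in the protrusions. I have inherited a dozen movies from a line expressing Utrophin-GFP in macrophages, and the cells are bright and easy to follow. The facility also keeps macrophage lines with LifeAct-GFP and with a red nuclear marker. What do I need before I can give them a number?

Every cell in these movies contains a protein that binds the filaments it crawls with, so I need speeds from cells without it. In fly pupal fat body under Lsp2-Gal4, Utrophin-GFP slows migration and visibly stabilizes actin. GMA-GFP changes speed there without those abnormalities, which means I cannot clear my line just by looking at it. LifeAct-GFP has no significant effect on speed in those cells. That makes it worth trying, but the ranking may depend on expression level and may not hold in fish.

I will cross each actin line to the nuclear line and film siblings with and without GFP, keeping age, tail region and frame interval identical. I will track nuclei throughout, divide path length by duration, and average per larva. My bias estimate will be (reporter speed / sibling speed) − 1, with a confidence interval based on larvae.

I will accept a line only if that interval excludes shifts we would care about and its actin dynamics look normal. Meanwhile, I will label the inherited numbers as speeds of Utrophin-GFP-expressing macrophages.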